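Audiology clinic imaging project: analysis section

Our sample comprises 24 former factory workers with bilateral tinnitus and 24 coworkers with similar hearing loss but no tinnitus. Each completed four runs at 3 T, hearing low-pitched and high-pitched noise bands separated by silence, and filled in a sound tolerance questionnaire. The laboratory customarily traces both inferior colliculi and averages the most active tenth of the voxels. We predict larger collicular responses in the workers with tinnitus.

Our prediction will count as supported only if an increase of similar size appears with both traced and template outlines. The customary measure alone is insufficient, because an excess in patients can fade once a shared outline and constant voxels are used. The border appears to be the main contributor, though this is not well established.

Tracers will be unaware of diagnosis. For each outline, we will rank voxels by each band's t-statistic and, separately, by an F-test of both bands against silence, keeping the highest 10%. Whole-outline averages will provide an unselected reference. We designate the traced, F-ranked version as primary.

Every version will be expressed as percent signal change and entered into the same model with all 48 workers, giving group means and a confidence interval for their difference. We will then subtract template from traced amplitude in each worker, under a single ranking rule, and test whether that gap differs by diagnosis.

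Should the outlines conflict, we will report that the answer depends on the method, without declaring either correct. Should they agree, we will still consider reduced sound tolerance as an explanation.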